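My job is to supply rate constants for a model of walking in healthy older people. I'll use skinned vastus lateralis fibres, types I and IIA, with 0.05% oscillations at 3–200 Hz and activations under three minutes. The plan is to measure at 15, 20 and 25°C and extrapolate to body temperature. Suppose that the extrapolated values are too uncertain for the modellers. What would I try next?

I could add fibres, but the whole design is a detour around a measurement presumed impossible. That presumption comes from experiments unlike mine. A tolerance found under one kind of handling needn't hold under another, because the handling may have supplied part of the injury.

The supposed barrier is that IIA fibres deteriorate above 15–25°C. Their survival probably depends heavily on the attachments and on imposed length changes, and my oscillations are very small. By respecting that barrier I would spend more biopsy tissue tightening a curve that still stops twelve degrees short, with no assurance that it keeps its shape.

I should measure at 37°C directly. Properly prepared, both types withstand about three minutes of full activation there, with only 3–5% excluded, and my frequency range covers both. Nobody knows which precaution matters most, so I'll take them all. I'll fix the ends with glutaraldehyde and clip on the fixed regions. Solutions will contain 5 mM ATP, 15 mM creatine phosphate, creatine kinase and 1 mM dithiothreitol. Each fibre gets one maximal contraction at 15°C, relaxation, a reset to 2.65 µm, and 1–2 minutes of warming before pre-activation. I'll discard poor fits and tension losses over 10%. If those clearly exceed 12% of fibres, I'll inspect my fixation before touching the thermostat.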